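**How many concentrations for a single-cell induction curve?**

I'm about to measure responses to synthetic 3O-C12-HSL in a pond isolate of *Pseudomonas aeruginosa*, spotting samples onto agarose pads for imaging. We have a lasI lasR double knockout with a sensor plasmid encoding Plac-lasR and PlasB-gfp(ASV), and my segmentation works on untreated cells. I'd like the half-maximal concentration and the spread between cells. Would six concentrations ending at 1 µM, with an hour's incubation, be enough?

The double knockout is what catches my eye. In *P. aeruginosa*, Plac-lasR sometimes delivers no detectable LasR function, which would leave every pad dark however many concentrations you tried. Put the sensor in a ΔlasI strain that still has chromosomal lasR. Test both hosts with vehicle and 1 µM for around six hours, and keep the double knockout only if it demonstrably responds.

An hour is also likely to understate sensitivity. The ASV tag can leave GFP with a half-life of some six hours, meaning a slow climb and an even longer return to baseline. Begin with uninduced exponential cultures and sample for six hours or more, letting both low and high doses determine your endpoint.

For concentrations, try vehicle, 1, 3, 10, 30, 100 and 300 nM, then 1, 3 and 10 µM. Extend upward if there is no plateau, since 1 µM is no guaranteed ceiling. Then cluster doses around your midpoint, recording brightness, fraction ON and growth.

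Reports from different groups conflict, so confirm all this in your isolate.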